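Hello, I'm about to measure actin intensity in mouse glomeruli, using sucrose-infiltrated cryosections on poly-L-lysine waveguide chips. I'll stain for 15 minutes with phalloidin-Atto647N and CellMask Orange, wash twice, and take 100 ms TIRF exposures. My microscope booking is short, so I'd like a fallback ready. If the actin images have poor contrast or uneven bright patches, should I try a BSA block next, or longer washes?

Both fallbacks leave your two labels together, and I would change that first. When an artifact depends on a combination, treating it as one reagent's stickiness can use up many attempts. Surface imaging is unforgiving here, because a deposit on the support sits in the strongest light.

On waveguide chips, phalloidin and CellMask together give dense spots of actin label that phalloidin alone doesn't. We don't know the mechanism, or how large the error is, but spots within a glomerulus would push your intensity upward. Atto647N is not specifically to blame, as Atto565 behaves likewise, and blocking is an unproven remedy.

I would separate the stains from the start. Place neighbouring sections on different chips and clear the embedding medium with three 10-minute PBS washes at 37 °C. Use phalloidin at 1:100 on one and CellMask at 1:2,000 on the other, with separate wash dishes. Measure actin on the first, after confirming that the waveguide around the tissue is free of spots. If spots remain there, something else is responsible. On the second, expect a glow from dye bound to the chip, and allow time in your booking to bleach it to a steady level through the waveguide before recording.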